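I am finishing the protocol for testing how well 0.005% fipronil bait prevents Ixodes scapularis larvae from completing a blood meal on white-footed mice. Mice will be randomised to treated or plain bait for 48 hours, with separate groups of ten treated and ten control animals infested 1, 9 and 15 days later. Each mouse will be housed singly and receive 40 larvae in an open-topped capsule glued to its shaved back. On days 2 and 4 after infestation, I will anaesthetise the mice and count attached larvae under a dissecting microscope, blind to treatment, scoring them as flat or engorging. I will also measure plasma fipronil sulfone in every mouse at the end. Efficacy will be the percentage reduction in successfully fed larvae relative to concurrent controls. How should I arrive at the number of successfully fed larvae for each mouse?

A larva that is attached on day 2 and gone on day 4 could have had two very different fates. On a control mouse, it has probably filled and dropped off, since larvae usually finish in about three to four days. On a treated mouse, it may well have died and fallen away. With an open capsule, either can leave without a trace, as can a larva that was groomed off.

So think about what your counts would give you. Subtracting day 4 from day 2 measures only the net change in visible larvae. They are tiny, so some can feed and leave without ever being seen. Dead ones can stay anchored, and late attachers can replace those that left. A treated mouse could therefore show no fall at all while still producing fed ticks, making the bait look completely effective. Counting engorging larvae does not solve this, because a poisoned larva can swell and then die. Blinding and plasma sulfone are useful, but neither shows that a meal was finished.

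You need to collect the fed larvae directly, and single housing lets you assign each to its host. Keep every mouse on a wire floor over a water moat from infestation onward. Search the moat twice daily through day 4, and longer if live larvae are still feeding. Use the total of detached, replete larvae as that mouse's result, and calculate efficacy from the treated and control means at each interval. Report unrecovered larvae separately for each arm, since unequal losses could bias the comparison.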